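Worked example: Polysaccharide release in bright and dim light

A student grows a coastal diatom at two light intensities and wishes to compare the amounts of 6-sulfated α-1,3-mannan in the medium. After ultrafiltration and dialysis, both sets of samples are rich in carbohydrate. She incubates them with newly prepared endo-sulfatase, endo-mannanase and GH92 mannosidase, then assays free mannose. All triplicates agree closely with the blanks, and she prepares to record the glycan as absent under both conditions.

The correct entry is "inconclusive". Size-based cleanup leaves the target mixed with other polymers, and competent enzymes can be wholly inactive on this mixture. Neither abundant carbohydrate nor close replicates show that digestion was possible. Other sulfated glycans may be responsible, but the effect is only thinly documented, which makes the check in step 5 valuable.

1. Separate the glycans by anion exchange. This is the decisive step. Load about 200 mL of filtered medium, or more for a weak producer. Begin with a 1.35 M NaCl wash to remove less tightly bound glycans, elute at 2.5 M, and desalt. With a new strain or resin, identify the mannose-rich salt fractions by acid hydrolysis.

2. Incubate with the three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, supplemented with 0.5 M NaCl and sea salts to provide calcium. Prepare an undigested control.

3. Match the assay to the product. Digestion gives chiefly mannose-6-sulfate, so a mannose assay requires a further, exo-acting sulfatase. The PAHBAH reducing-sugar assay needs no extra enzyme. On fluorophore-assisted electrophoresis, the two endo-enzymes should produce a ladder that GH92 converts to the sulfated monomer.

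4. Convert the control-corrected signal to mass using digested pure mannan standards. Determine column recovery with a known load; roughly 80% is expected. Then calculate:

Culture concentration = mannan mass in eluate / (fractional recovery × culture volume).

Preparative yield may be severalfold too low and should not replace this calculation. Quantitative performance needs confirming for each new species.

5. Challenge any negative by adding the same amount of pure mannan to the purified sample and to buffer. A weaker increase in the sample reveals residual interference and requires more purification.

"Not detected" is reserved for purified samples with an appropriate readout and good spike recovery. Even then, mannans of other structures may be present.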